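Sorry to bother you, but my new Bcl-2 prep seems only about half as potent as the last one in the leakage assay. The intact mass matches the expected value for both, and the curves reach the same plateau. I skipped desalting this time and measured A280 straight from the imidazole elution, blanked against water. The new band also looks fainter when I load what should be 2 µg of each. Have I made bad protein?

Your protein is probably fine, and you have most likely overestimated its concentration. Imidazole solutions often absorb at 280 nm, largely through impurities, and a water blank counts that as protein. Loading less than you thought explains both the fainter band and the apparent drop in potency, while the matching mass and plateau are reassuring.

- For a quick check, read your elution buffer against water and subtract that from the sample reading. This is only approximate if you eluted with a gradient.
- To fix it, desalt into the same buffer as the old prep, spin for ten minutes, and remeasure A280 against that buffer. This also keeps imidazole and any elution additives out of the leakage assay.
- If A260/A280 is still well above about 0.6, nucleic acid may be inflating the reading. A raised signal at 320 to 340 nm suggests aggregates. Use Bradford, if your buffer is detergent-free, or a gel dilution series against the old prep for an independent estimate.

Replot your existing curve with the corrected concentration, and I would expect it to move onto the old one. If a twofold gap remains when the bands match and both preps are assayed on the same liposomes, run size exclusion and keep the monomer peak.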